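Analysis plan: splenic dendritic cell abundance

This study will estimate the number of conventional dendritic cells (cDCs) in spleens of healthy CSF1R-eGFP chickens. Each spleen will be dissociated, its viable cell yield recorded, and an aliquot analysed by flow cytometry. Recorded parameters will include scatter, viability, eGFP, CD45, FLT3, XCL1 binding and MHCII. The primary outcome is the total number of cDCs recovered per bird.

Population definition. Reporter expression will play no part in defining cDCs. Approximately 80% of splenic cDCs are eGFP-positive, while the rest display equivalent surface CSF1R, so an initial eGFP gate would understate the outcome by about a fifth.

Gating. Broad scatter, singlet, viability and CD45 gates will be applied in sequence. All retained events will enter a plot of FLT3 against XCR1, detected by XCL1. The FLT3-high XCR1-positive cluster will constitute total cDCs. A fluorescence-minus-one control will fix the XCR1 limit, and the bright cluster's lower margin will fix the FLT3 limit.

Calculation. The cDC fraction of live singlets will be multiplied by the viable yield of the same preparation.

Quality checks. Nearly all FLT3-high events should bind XCL1. The final population will then be divided by eGFP against a non-transgenic reference, and both parts should be MHCII-high. A missing eGFP-low minority will prompt review of parent gates and acquisition thresholds.

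Limitations. The expected split has little supporting evidence beyond young birds of one line. It will be reported individually, with no correction factor.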